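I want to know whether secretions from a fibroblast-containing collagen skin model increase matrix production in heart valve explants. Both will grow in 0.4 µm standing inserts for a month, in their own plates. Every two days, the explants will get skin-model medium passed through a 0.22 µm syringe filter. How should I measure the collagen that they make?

Best answer: With two living tissues and a long culture, ask whether one could end up inside your sample of the other, inflating the total. When inserts share a well, fibroblasts can somehow reach the neighboring specimen in about three weeks and deposit matrix on it. Labs have had mixed results, so people using shared wells should verify separation.

Your tissues never share a vessel, though. Only filtered liquid passes between them, and it carries no fibroblasts, so an ordinary bulk assay will do. Rinse the explants, hydrolyze them and measure hydroxyproline. Compare them with size-matched explants given medium incubated with cell-free gels and filtered in the same way.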